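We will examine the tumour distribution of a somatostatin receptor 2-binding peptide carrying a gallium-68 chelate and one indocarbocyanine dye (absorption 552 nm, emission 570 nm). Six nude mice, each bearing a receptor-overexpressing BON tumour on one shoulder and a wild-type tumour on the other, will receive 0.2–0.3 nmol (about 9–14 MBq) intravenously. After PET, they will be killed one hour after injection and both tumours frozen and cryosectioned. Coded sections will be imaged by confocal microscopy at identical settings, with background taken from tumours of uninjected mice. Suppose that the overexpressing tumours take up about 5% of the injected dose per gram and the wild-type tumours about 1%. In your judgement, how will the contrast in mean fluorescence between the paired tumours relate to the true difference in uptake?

An injected peptide molecule circulates for minutes, and most of its companions are cleared. If it meets a receptor in the overexpressing tumour, it binds and is probably carried into an endosome, where it remains at one hour. Its dye should survive that journey and freezing. Unfixed peptide could wash out during wet mounting, particularly the extracellular fraction, but imaging sections without washing largely avoids this.

The larger difficulty is how few dye molecules arrive. Five percent per gram of 0.2–0.3 nmol is 10–15 pmol/g, or about 10–15 nM, against 2–3 nM in the wild-type tumour. That is roughly ten thousand dyes per overexpressing cell, and only a handful per cubic micrometre. PET detects such amounts easily because tissue has virtually no competing signal. Under green excitation, however, each dye is surrounded by fluorescent cellular material, including lipofuscin-like pigments and blood breakdown products. As a rough estimate, this background is equivalent to tens of nanomolar dye or more, and it varies with necrosis and tissue composition.

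For illustration, a background equivalent to 50 nM turns a true ratio of 5 into about 62 to 52, or 1.2. Subtracting values from uninjected mice removes the average background but not its variation between tumours. A 20% mismatch would equal the entire 10 nM difference, and would swamp the wild-type signal. Concentration in endosomes may produce visible puncta, but it does not raise the mean over a field.

The mean fluorescence contrast will therefore probably fall far short of the true fivefold difference and may be undetectable, while background-subtracted ratios will be unstable. Weak contrast would not indicate failed targeting. Uptake should be quantified by gamma counting or prompt autoradiography of the sections. For microscopy, a near-infrared dye or a pilot at a few nanomoles would help, with uptake remeasured because the higher dose may partly saturate the receptors.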